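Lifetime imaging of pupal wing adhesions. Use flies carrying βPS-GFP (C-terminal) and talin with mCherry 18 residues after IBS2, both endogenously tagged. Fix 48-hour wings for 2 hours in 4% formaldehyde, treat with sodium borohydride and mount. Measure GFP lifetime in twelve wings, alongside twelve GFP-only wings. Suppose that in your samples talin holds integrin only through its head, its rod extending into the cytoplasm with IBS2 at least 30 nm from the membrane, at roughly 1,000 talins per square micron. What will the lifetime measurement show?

The GFP lifetime will be essentially the same in the double-tagged and GFP-only wings, with no detectable FRET. GFP and mCherry transfer energy with 50% efficiency at about 5 nm, and transfer falls with the sixth power of distance. Even allowing for the integrin tail and linkers, the two fluorophores sit roughly 15 nm or more apart, giving an efficiency of about 0.2% at most.

Could crowding bring a neighbouring talin close enough by chance? At 1,000 per square micron, talins average roughly 30 nm apart, and every neighbour holds its mCherry equally far from the membrane. Their combined contribution stays well below 1%, shortening the lifetime by a few picoseconds, far less than the variation between wings.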